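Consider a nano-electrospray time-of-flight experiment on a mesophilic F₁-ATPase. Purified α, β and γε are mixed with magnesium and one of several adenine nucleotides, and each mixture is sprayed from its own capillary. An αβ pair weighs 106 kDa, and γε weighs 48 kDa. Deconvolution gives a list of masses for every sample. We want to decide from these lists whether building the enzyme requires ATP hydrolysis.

Pairs join whole, so M(n) = 48 + 106n, giving 154, 260 and 366 kDa. Each peak demonstrates assembly only up to its own step, and the third step appears most sensitive to the ligand. Hence calculate n = (M − 48)/106 from the heaviest complex separately for ATP, ADP, ATPγS and AMP-PNP, requiring n = 3 for ATP at identical settings. AMP-PNP can give two where ADP gives three, so its failure alone cannot establish a need for hydrolysis. Reports are mixed, so confirm the pattern with your own protein.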